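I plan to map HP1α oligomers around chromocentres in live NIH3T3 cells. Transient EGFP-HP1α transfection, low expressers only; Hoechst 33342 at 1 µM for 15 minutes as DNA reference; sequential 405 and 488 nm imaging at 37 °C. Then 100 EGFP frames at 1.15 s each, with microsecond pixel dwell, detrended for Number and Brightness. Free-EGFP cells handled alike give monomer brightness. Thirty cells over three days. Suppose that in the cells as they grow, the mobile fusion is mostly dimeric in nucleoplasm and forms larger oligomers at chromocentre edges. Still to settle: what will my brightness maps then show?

Hoechst binds the AT-rich satellite DNA of mouse chromocentres, exactly where I am measuring, so could it rearrange HP1α? Marked chromatin changes generally need higher doses, hours of exposure or heavy violet illumination. I am using 1 µM for 15 minutes, with a reference image at 405 nm and two minutes of EGFP imaging. HP1α is also recruited mainly through methylated H3K9, so staining is unlikely to create or erase the pattern.

The maps should show nucleoplasm above monomer brightness and higher values rimming the chromocentres. Nucleoplasmic values will fall between one and two times free EGFP, since some dimers contain an untagged or dark partner. I will keep the staining as planned.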